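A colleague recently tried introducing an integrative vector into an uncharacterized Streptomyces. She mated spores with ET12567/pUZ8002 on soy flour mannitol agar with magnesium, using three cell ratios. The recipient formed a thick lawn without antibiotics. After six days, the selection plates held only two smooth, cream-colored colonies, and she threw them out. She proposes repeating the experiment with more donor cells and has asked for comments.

The repeat should change the agar first. All three ratios shared one medium, and a thick lawn shows only that the medium supports growth. It may still be useless for mating. She should plate each mixture in parallel on her present medium and on casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7), both containing 10 mM MgCl₂. The benefit is not established across isolates, which is why she needs both.

A large donor excess can actually depress yield. A better use of effort is adding S17-1, a methylating donor that may deliver more than ten times as many exconjugants unless the recipient restricts its DNA.

The discarded colonies also deserved testing, because magnesium can leave true exconjugants smooth, creamy and without spores. Next time she should incubate for a minimum of ten days and move such colonies to selective agar with no added magnesium or calcium. Clean plasmid-free donor controls, both junction products and a missing empty-site product would establish that they are real.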